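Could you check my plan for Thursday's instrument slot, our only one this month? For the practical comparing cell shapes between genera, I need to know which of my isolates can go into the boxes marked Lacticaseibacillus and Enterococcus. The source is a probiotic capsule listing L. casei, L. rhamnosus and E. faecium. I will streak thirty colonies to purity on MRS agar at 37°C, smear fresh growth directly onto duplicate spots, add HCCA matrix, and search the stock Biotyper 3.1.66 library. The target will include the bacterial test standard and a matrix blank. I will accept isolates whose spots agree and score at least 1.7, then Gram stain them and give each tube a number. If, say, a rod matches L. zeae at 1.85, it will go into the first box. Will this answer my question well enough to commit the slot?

Your boxes ask only for a genus, which makes this a forgiving job for the instrument. L. casei, L. rhamnosus and L. zeae are close relatives with similar spectra, and a stock library may confuse them. All three belong to Lacticaseibacillus, though, so that confusion cannot move a tube into the wrong box. A score of 1.85 is within the conventional range for genus identification, and your example rod belongs in the first box. Since the tubes carry numbers, students will not be handed a doubtful species name.

An older library will probably report these organisms as Lactobacillus, the genus they occupied before it was divided. Read the species name when sorting, because casei, paracasei, rhamnosus and zeae all transfer to Lacticaseibacillus, whereas many other former lactobacilli do not.

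Could direct smears give too little signal? Thick Gram-positive walls can release protein poorly without formic acid, which lowers scores. But you are using fresh growth and duplicate spots, and you need only reach 1.7. A poor smear generally gives no identification, and is very unlikely to turn an Enterococcus into a Lacticaseibacillus twice. Losing a few of thirty isolates would hardly harm the practical. The test standard checks calibration, and the blank checks for contaminated matrix.

Both genera grow on MRS at 37°C, although your colonies may not divide evenly between them. You need examples of each, so their proportions matter little. Streaking to purity deals with mixed colonies, and the Gram stain provides an independent check, with rods expected in one box and oval cocci in pairs or short chains in the other. Because the spectra determine the sorting, the students' comparison of shapes will not be circular.

I cannot promise that all thirty will pass, but I am confident that those meeting your rule will be sorted well enough for this class. Extraction or sequencing would add work for species detail you will not use. Go ahead with Thursday's slot.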